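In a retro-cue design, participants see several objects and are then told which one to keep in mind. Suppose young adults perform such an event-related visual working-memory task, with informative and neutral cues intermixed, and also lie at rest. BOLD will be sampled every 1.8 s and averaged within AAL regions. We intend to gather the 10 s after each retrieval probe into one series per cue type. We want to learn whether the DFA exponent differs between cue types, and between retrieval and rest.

Start with how the series are made. A region yields a continuous signal x(t). For each cue type, we take the 10 s after every probe and join these pieces in order to form y. Within a piece, neighbouring samples are 1.8 s apart. Across a join, they come from different trials, although DFA treats them as adjacent.

DFA forms the profile Y(k) = Σ[y(i) − mean(y)], summing from i = 1 to k. We divide Y into windows of s points from both ends, subtract a quadratic from each, and call the root-mean-square residual F(s). The exponent H is the slope of log F(s) against log s. Since a piece holds only about six samples, most window sizes span joins. H therefore depends on the assembly as well as the brain.

Write S for splicing. The obvious contrast expands as follows:

H(S task) − H(rest) = [H(S task) − H(task)] + [H(task) − H(rest)].

The first bracket contains the effect of cutting and joining, so the total cannot be read as cognitive. The algebra does not fix that bracket's sign, but in visual working-memory data with this timing it is generally positive. One possible reason is that the shorter scaling range emphasises haemodynamic smoothness.

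It follows that both sides of a contrast need similar processing. Take equal numbers of pieces for the two cue types, starting with about sixty. Cut the same length of rest into nonoverlapping 10 s pieces and shuffle them. This lowers the resting exponent slightly, and together with the task's rise it removes most of the original gap. Shuffled rest has different order and gaps, so the bias may not cancel completely.

Average F(s) across sessions for each region and condition, and fit the same small scales everywhere. Model condition with regions as random effects. Report informative versus neutral cues, and each versus shuffled rest, as condition differences at both global and regional levels.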